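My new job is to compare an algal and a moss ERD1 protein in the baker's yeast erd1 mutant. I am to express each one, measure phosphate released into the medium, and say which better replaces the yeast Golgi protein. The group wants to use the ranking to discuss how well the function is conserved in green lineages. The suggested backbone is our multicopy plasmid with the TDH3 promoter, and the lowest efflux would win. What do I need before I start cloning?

The ranking assumes that more ERD1 function always means less release, and I can't assume that. Overexpressing yeast's own ERD1 raises phosphate release even in wild-type yeast. In Arabidopsis, strongly expressed ERD1A restores the knockout's growth while leaving efflux at two to three times normal, no better than having no gene. I don't know whether the algal or moss protein shares this behavior. If one does, our usual plasmid could put a perfectly good protein in last place.

First, I'll put both coding sequences behind the yeast ERD1 promoter, as single copies at the same locus. That is my nearest equivalent to the native-promoter construct that normalizes release in Arabidopsis.

Second, I'll build yeast ERD1 the same way, and include wild type and the mutant with empty vector. The yeast gene must restore normal efflux before I trust this setup with foreign ones.

Third, I'll use the same tag throughout and check protein levels, since a shared promoter doesn't ensure equal amounts.

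Fourth, I'll grow several independent transformants to the same stage, wash them, and follow phosphate release over time, normalized to cell amount. I'll score how closely each returns to wild type. Growth gets its own column, because it can recover while flux stays abnormal.

Fifth, if the group still wants the TDH3 plasmids, those go into wild-type cells as a separate experiment, with empty vector and a second solute such as sulfate. A rise in phosphate alone would argue against general leakage, without telling me where the transport happens. A rise in both would send me looking for damaged cells. No rise, with expression confirmed, would suggest that this dose is free of the problem, but wouldn't show that the protein is inactive.

I'll order primers for the yeast ERD1 promoter and rank the two proteins from the single-copy strains only.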